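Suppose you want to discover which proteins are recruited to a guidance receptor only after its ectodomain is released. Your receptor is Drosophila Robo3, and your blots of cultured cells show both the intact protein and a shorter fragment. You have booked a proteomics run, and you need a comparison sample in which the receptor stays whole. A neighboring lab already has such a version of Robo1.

Most of you would copy their design, exchanging the FNIII domains for Frazzled's. In culture, however, Robo3 built that way is still cut, and it loses detectable association with RPTP69d, the partner that increases its surface abundance. You could mislabel lost partners as shedding-dependent. Instead, find Robo3's own cut by sizing deglycosylated fragments against truncations, then mutate narrowly around it. This route is still a proposal, so before any proteomics, demand reduced cleavage, preserved Slit and RPTP69d binding, and a normal surface response to RPTP69d.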